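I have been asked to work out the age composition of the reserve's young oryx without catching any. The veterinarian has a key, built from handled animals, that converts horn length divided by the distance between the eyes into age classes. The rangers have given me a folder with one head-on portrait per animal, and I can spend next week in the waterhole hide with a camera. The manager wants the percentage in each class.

My first concern is where those horns are pointing. A horn leaning away from the camera appears at its true length times the cosine of its tilt out of the image plane. Raising the muzzle can therefore shorten the horn while leaving the eye spacing unchanged. At 30 degrees I would lose about 13% of the ratio, enough to put a borderline animal in a younger class. I doubt I could spot that in a lone portrait, so I need the week in the hide.

1. I will select animals randomly from all parts of the herd, since the young may keep together.

2. I will film for about 40 seconds before and after each selection frame to catch the head moving.

3. I will step through every clip, however good the first view seems, and choose the head-on frame with the horn most nearly perpendicular to my line of sight. This deserves most of my time, because neighboring frames are what reveal the lean.

4. In that frame I will divide horn length by eye spacing and apply the veterinarian's key.

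5. Animals I cannot measure will get a broad class from body size where possible. Discarding those with barely visible horns would remove the youngest.

6. For a subsample, I will score both the first acceptable frame and the best one. For each initial class, I will report the fraction reassigned and the mean signed class change, bootstrapping over animals for an interval. I will merge unstable classes.

I do not know how often oryx will change class, so that last check matters. Even ideal views will leave differences in individual growth. If filming fails and I must use the rangers' folder, the manager will get broad groups and a statement that the ages probably run young.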